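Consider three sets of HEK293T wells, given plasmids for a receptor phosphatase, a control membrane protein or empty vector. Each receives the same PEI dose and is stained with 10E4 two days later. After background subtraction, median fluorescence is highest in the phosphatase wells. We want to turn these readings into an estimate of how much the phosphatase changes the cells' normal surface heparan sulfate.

Every well has seen PEI, which promotes internalization of the molecules being stained. None measures the normal level.

In a simple model, let H be the untreated signal and a the protein's fold effect at rest. Let s be the fraction remaining after PEI with empty vector, and t the fraction with the phosphatase. The readings are Hs and Hat, so:

R(PEI) = test / vector = a × t/s.

Equal doses do not guarantee t = s. A protective protein gives R above one even when a = 1, and a nonprotective control cannot reveal this.

With a reagent that causes no loss, both fractions equal one. Hence R(lipid) = a, and:

log R(PEI) − log R(lipid) = log(t/s).

So repeat all plasmids with PEI and Lipofectamine, harvesting alongside untreated cells without trypsin. Verify that lipid plus vector reads H and that surface phosphatase expression is similar between reagents. Estimate the log difference with a confidence interval over independent transfections.

Test readings above H with both reagents support a true increase. A PEI-only rise toward H suggests protection. That mechanism has sparse support, so assay internalization before attributing it to endocytosis.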